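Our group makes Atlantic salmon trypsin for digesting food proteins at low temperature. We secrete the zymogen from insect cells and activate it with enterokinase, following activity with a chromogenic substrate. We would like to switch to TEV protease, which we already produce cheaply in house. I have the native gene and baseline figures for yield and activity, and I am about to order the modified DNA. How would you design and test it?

Most people would first swap the native propeptide for a TEV site. However, that acidic segment can also determine how much activatable enzyme you get. Removing it can lower expression and cost around three quarters of the activity after activation, which you might wrongly blame on TEV. Keep it and insert the site after it.

1. Order the gene as signal peptide, entire native propeptide, TEV site, mature trypsin and C-terminal tag. The cut must expose the exact mature N-terminus. TEV prefers a small residue after the cut, but you cannot add one here, so cleavage may be slow.
2. Order the simple swap as a comparator. Support for keeping the propeptide comes from only two enzymes, one site and a mammalian host, so you need to measure the benefit in insect cells.
3. Express both together, recording milligrams per litre and activity per milligram separately. If both figures are low for the swap, suspect its scaffold before rejecting the site.
4. Follow activity with and without TEV for at least a day, and choose an incubation time on the plateau. Include 1 mM calcium. Do not assume that a weak signal means self-digestion, which you can check by holding an activated sample and assaying it again.
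5. Fit substrate curves, then divide activated Vmax by untreated Vmax. This is your signal window, which can be around a hundredfold for a working trypsin construct. Km should change little.
6. Confirm loss of the propeptide by immunoblotting, and locate the cut by N-terminal sequencing.
7. Test any other proteases the zymogen will meet in your process.

Keep your old enterokinase away from these preparations. It can still activate the zymogen, and you cannot rely on the inserted residues to keep trypsin inactive after an upstream cut.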